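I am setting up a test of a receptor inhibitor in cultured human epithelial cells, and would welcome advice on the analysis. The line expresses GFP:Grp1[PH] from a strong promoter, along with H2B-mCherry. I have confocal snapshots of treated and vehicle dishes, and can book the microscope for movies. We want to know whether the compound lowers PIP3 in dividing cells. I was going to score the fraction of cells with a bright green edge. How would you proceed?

Measure a membrane-to-cytoplasm ratio in each cell, and follow it through movies aligned on metaphase. A bright edge need not disappear when the upstream signal does. In fly embryos, strongly expressed GFP:Grp1[PH] can stay concentrated at the poles, and even extend farther, without the receptor Torso. It may bind other lipids once PIP3 runs low. If your cells behave similarly, counting bright edges could make an effective compound look inactive.

Mixing mitotic stages could also hide an effect. In fly pole buds, the drop can show at cycle 10 metaphase while being undetectable shortly beforehand. That evidence is slim and may not transfer to human cells, so establish your own timing.

1. Run a separate pilot with both treatments. Start with a 60× oil objective, 20 µm stacks, 1 µm steps and 30-second frames, deepening the stack if rounded cells need it.
2. Register each movie to a reproducible metaphase frame, such as the last before anaphase. Include at least the preceding five minutes.
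3. Segment cells and their nuclei or chromosomes in three dimensions.
4. Shrink each cell mask and exclude the nucleus or chromosomes to get cytoplasm. Use the space between expanded and shrunken masks as membrane, making sure it covers the edge.
5. Select membrane pixels above 105% of the average cytoplasm around the chromatin. Divide their raw mean by the raw cytoplasmic mean.
6. Average the aligned cells within each independent culture, and plot the complete curves.
7. Pick one test time from the pilot, then compare fresh, independent cultures at that time with a Mann–Whitney test.

Include a treatment known to raise PIP3 in your line. Put a plain membrane marker through the same steps, since cell rounding changes membrane geometry. Shift the cutoff to see whether it is propping up weak ratios, and repeat with dimmer cells. Some residual signal may be nonspecific, so report a relative change in sensor recruitment.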